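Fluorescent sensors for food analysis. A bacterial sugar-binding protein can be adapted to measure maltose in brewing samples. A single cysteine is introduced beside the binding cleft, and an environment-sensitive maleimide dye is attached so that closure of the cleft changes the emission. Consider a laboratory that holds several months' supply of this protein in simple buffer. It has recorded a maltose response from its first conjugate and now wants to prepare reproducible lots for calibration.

A fluorescence response shows that a labeled protein senses its ligand, but it does not reveal which residue bears the label. Maleimides react rapidly with free thiols and slowly with amines. If storage has locked the cysteine in a disulfide dimer, a long incubation can therefore yield a mixture of lysine conjugates that responds to ligand yet varies between lots.

Adding TCEP is no guarantee, because certain dimers withstand it and require about 10 mM DTT. This behavior has been documented only narrowly and must be checked for each protein. Treat an aliquot with 10 mM DTT for 30 minutes at room temperature, and run it beside untreated material on a nonreducing SDS gel. Scale up only when the band at twice the subunit mass has essentially disappeared.

Because DTT competes for maleimide, the reduced protein is thoroughly desalted, then labeled without delay using fivefold dye for two hours at room temperature near pH 7.4. Finally, the purified conjugate is digested with trypsin. Tandem mass spectrometry should find dye on the cysteine and none on lysines or the amino terminus.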